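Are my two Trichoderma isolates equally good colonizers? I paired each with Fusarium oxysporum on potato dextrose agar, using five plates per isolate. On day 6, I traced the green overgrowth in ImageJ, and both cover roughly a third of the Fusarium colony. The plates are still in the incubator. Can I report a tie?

Your tracings capture only the top of the colony. Trichoderma can enter Fusarium along the agar or grow more densely within the same area, so a tie is premature. Collect all mycelium inside each Fusarium outline, right down to the agar. Weigh it, freeze it, homogenize it and extract DNA from a weighed portion. Run absolute qPCR against known standards, using Trichoderma-specific primers whose target has equal copy number in both isolates. Scale for dilution and the fractions of extract and harvest used, then compare log10 copies per colony with plates as replicates.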